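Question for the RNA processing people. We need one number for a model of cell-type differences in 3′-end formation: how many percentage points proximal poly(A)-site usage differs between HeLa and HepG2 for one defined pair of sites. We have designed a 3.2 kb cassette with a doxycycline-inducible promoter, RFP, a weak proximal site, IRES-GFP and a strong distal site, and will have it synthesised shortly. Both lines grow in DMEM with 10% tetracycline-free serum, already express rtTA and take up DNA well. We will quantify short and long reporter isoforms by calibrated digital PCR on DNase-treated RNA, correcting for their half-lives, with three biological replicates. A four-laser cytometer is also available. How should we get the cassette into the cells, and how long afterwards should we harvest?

Both lines take up DNA well, so transient transfection with harvest a day or two later is the obvious choice. Calibrated digital PCR and DNase treatment address detection bias and plasmid carryover, and the half-life correction addresses unequal isoform stability. None of these ensures that the cell chooses between the sites as it would on a chromosome.

Template dose has competing effects. Very few copies give little RNA, while very many can compete for processing factors and alter the use of a weak site. Digital PCR needs little RNA, so extra copies buy almost nothing here. Transfected cells can carry hundreds or thousands of plasmids, with the most heavily loaded contributing disproportionately, and that load may differ between HeLa and HepG2. Plasmids also have atypical chromatin, which can affect elongation and hence site choice. A distortion is not certain, but it would enter directly into the one number required. Lowering doxycycline would reduce output without correcting the template differences.

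Lentivirus offers low copy number, but sense-oriented poly(A) sites can truncate the vector genome during packaging. Reversing the cassette helps, yet leaves variable integration sites, as does a transposon. Targeting one shared locus controls both dose and context, and a 3.2 kb cassette is a comfortable size for that.

Timing is less delicate. Very early sampling precedes the steady state assumed by a simple half-life correction, while prolonged induction invites confluence and silencing. Assuming typical reporter half-lives of ten hours or less, 48 hours brings both isoforms within about 4% of steady state.

The recommended course is to add homology arms and a selection marker before synthesis, knock the cassette into AAVS1 in both lines, and derive three independent pools per line, verifying targeting and low copy number by junction and digital PCR. Allow roughly three to four weeks for selection and loss of free donor, then harvest subconfluent cells after 48 hours of doxycycline. Confidence is high that this is the safer design, although the size of any transient-transfection bias is unknown.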